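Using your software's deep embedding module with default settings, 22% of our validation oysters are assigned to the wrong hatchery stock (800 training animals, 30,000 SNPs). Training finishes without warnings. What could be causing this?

My best bet is that the embedding is losing stock differences, although the stocks may also overlap. A run without warnings doesn't exclude either. The quickest test is linear discriminant analysis on 20 to 50 PCs, fitted to your training animals and scored on the same validation set.

If that does clearly better, check these settings where available, as I can't confirm your version's defaults:

- The output may be too small. Two dimensions suit plotting, so try 10 to 32 for assignment.
- The network may be memorising individuals or large families. Balance the families, and train with stock labels if possible.
- Training may use contrastive pairs made by masking alone, which can generalise poorly even at high rates. If so, shift calls by one allele at a rate drawn per copy from zero to a maximum, then mask 20 to 60%. The gain is uncertain for closely related stocks, so compare maxima of 0, 50 and 99%.

If it does about as badly, look at the data:

- Errors concentrated between particular stocks suggest shared broodstock. Check pairwise FST and transfer records, and merge stocks you can't separate.
- Errors concentrated in one year class suggest different parents, which can shift oyster allele frequencies sharply. Add references from that cohort.
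- Errors that follow plate or call rate suggest a technical cause. Filter at 90 to 95% call rate, and check labels, marker order and allele coding.

Use the discriminant model if it stays ahead, leaving animals below about 0.9 assignment probability unassigned. If broodstock genotypes exist, parentage assignment can often separate stocks that neither method can.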